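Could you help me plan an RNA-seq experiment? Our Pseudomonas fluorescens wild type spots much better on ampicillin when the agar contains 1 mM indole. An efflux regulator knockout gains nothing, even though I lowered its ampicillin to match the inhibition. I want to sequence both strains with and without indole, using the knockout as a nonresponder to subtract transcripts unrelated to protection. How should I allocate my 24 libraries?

First establish that it is a nonresponder. The knockout may be protected at another indole concentration, and your subtraction could then discard relevant genes. Matching ampicillin leaves this open.

Spot both strains across 0, 0.05, 0.1, 0.25, 0.5, 1 and, if tolerated, 2 mM indole, boxed separately, with and without their matched ampicillin. Shifts are only qualitatively documented, so look both ways. If protection reappears, sequence both strains at zero and both effective doses, with four replicates each. If it never does, try neighbouring ampicillin doses and confirm complementation before keeping your original design.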